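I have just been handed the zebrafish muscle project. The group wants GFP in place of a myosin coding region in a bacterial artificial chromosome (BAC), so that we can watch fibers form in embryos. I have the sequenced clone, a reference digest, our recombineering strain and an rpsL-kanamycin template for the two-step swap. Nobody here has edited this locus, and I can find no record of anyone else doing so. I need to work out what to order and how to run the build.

My instinct is to draw the cassette parallel to the gene, since it brings its own promoter and will be gone at the end. But E. coli has to maintain the BAC in between, and orientation can decide whether that intermediate is stable. At human transthyretin, the parallel arrangement fails and the reversed one works. That is only one locus, and the cause is unknown, so I cannot assume myosin behaves alike. I will build both together. If I could afford just one, I would reverse it, on weak grounds.

For primers, I will call the 50 sense-strand bases before the start codon U, and the 50 after the stop codon D. Reading the cassette from promoter to kanamycin end, I will call its first 24 bases A and the reverse complement of its last 24 bases B. Written 5′ to 3′, my reversed design uses U followed by B, and the reverse complement of D followed by A. Trading A and B gives me the parallel design.

After recombineering, I will screen both sets in 96-well plates by PCR across each junction, remembering that the primer pairings change with orientation. Positives will go on to restriction digestion and pulsed-field electrophoresis. If one design gives nothing stable while my controls work, I will pursue the other instead of repeating it.

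One cell can hold both edited and unedited BACs, so I will electroporate verified DNA into a fresh streptomycin-resistant host and select for backbone and cassette. The version I keep must still give the expected digest and be streptomycin sensitive after regrowth.

Then I will restore the recombineering functions and exchange the cassette under streptomycin selection. GFP must read in the myosin direction whichever intermediate I use. Finally, I will retransform to lose leftover intermediate, digest again, and sequence the insert and both junctions.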